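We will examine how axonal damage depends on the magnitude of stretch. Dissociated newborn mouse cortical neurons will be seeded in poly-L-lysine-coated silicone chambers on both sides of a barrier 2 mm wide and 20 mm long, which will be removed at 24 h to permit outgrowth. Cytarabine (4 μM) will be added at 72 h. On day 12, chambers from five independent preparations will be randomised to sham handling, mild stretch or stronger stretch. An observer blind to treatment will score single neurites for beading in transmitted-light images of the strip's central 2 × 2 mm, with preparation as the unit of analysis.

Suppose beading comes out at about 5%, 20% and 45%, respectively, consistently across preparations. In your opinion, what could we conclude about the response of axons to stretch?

The main question is whether the scored neurites are axons. Your field spans the strip's full width, so it includes edges that dendrites can reach. At day 12, though, dendrites extend roughly 100–300 µm, whereas axons run for millimetres and should dominate. To explain a 40-point rise alone, dendrites would have to make up at least 40% of scored neurites even if every one became beaded. That is unlikely.

Lifting the barrier could remove some poly-L-lysine, weakening attachment and strain transfer. That would change how much strain the axons experience, but the graded response shows that loading reaches the cells. Cytarabine can also stress postmitotic neurons at 4 µM, besides depleting supportive glia. All groups receive it, and 5% sham beading argues against substantial background injury, although it could shift sensitivity to stretch.

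You could reasonably conclude that stretch causes axonal beading in these cultures and that stronger stretch affects more axons, with increases of about 15 and 40 percentage points over sham. Describe the population as predominantly axonal and the strains as those applied to the chamber. The result shows morphological injury at the time of imaging, leaving open whether those axons recover or degenerate.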